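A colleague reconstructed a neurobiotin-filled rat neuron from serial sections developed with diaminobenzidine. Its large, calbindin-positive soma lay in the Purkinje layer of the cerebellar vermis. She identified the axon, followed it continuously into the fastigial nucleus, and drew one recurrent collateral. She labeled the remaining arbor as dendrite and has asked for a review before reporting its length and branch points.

Finding one axon and calling everything else dendrite goes wrong when a neuron has additional axon-like processes, because they inflate the dendritic totals and their targets are overlooked. Limited anatomical evidence suggests that this happens in vasopressin magnocellular neurons of the paraventricular nucleus. In those cells, each process from the soma and proximal dendrites should be classified by its entire course, with a search beyond any myelinated tract where label disappears.

This neuron, however, is a Purkinje cell, as its position and calbindin staining show. Purkinje cells normally have a single axon entering the granular layer and a distinctive spiny dendritic tree in the molecular layer. The recurrent collateral branches from that axon and is not a second origin. The axon was also followed without interruption, so there is no gap to investigate.

Her classification is appropriate, and a search for extra axons is unnecessary. After the ordinary checks of section alignment and shrinkage, she should report dendritic length and branch points as planned, keeping the collateral with the axonal measurements.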